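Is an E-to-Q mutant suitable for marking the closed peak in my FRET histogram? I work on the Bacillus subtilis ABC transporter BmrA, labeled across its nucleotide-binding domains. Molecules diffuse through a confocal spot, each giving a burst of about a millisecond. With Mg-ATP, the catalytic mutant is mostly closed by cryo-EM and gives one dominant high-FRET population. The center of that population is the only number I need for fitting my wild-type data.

Yes, go ahead. These mutants cause trouble when someone needs each molecule to stay closed for minutes, because an abundant state can still reopen frequently. That job calls for comparing occupancy and dwell times in the mutant and vanadate-trapped wild type.

You want a peak position from millisecond snapshots, which only requires plenty of closed molecules, and you have them. An opening seconds after a molecule leaves the spot cannot affect its burst. Keep Mg-ATP present, match the wild-type buffer and dye corrections, and fit the high-FRET peak as usual.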